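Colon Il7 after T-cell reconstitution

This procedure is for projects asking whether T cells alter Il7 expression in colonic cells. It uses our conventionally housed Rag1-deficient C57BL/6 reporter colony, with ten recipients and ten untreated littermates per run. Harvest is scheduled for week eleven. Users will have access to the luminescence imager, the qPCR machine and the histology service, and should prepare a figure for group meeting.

1. Give each recipient 5×10^6 wild-type T cells, CD4+ and CD8+ combined. Harvest both groups together so that timing cannot explain a difference.

2. Image every excised colon under identical conditions, then cut matching segments for RNA and histology. This pairing matters most. Transfer lowers intestinal light and thins the wall, whereas colonic Il7/β-actin increases modestly, so either assay alone could suggest the wrong direction per cell. Laboratories get differing results, and the divergence isn't established in the same animals at one time, so verify it in our colony.

3. Measure Il7 against β-actin and two other validated references. Abandon β-actin if only that ratio increases, since the denominator may have moved.

4. Measure wall thickness in six to eight areas and the Ki67-positive fraction in five to six crypts per mouse. These record the thinning and reduced proliferation. The scheme is workable, but isn't proven superior to others and does not count IL-7 producers.

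5. Compare the readouts. If they diverge, never let one stand in for the other. If they agree, say so without drawing a per-cell conclusion. Call differences within animal-to-animal scatter inconclusive. This comparison reveals disagreement, but cannot tell increased expression from a changed cell mixture.

6. Show total light, relative mRNA and epithelial measurements as distinct results. Fewer producing epithelial cells is the likely, unconfirmed reason for dimming. The source of the mRNA increase remains an open question, so keep causes out of the legend.

7. If the project requires expression per cell, start by measuring nascent Il7 RNA in matched, sorted producers and by dividing the fold change in light by the fold change in producer number. Both are unvalidated for this purpose. Until you have producer measurements, limit the figure's claims to organ output and relative abundance.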